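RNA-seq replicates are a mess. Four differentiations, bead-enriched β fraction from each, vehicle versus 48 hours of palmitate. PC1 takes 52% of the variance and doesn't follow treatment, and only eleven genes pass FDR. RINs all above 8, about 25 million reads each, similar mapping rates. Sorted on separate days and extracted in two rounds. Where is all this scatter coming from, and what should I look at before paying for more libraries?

The scatter most likely comes from differences between differentiations, especially cell composition after enrichment. Sort day is bundled with that, and extraction round is the next suspect. I'd reanalyze before buying anything.

1. Label the PCA by differentiation and extraction round. If each vehicle sample sits near its palmitate partner, prep effects dominate.
2. Fit a paired model, using ~ differentiation + treatment on raw counts in DESeq2. This alone may rescue the experiment. Add extraction round only if it split some pairs; if it coincides with treatment, the two cannot be separated.
3. Compare PC1 with purity records and inspect its loadings. GCG, SST, TPH1 or KRT19 suggest composition, whereas FOS, JUN and HSPA1A suggest handling stress. If you used CD26 depletion and CD49a capture, δ cells can follow β cells, moving SST and HHEX together. This varies between labs, so check by staining spare sorted cells for somatostatin and C-peptide. With eight libraries, add at most one covariate.
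4. Check CPT1A, PDK4, ANGPTL4 and PLIN2 within each pair. Consistent induction means the palmitate worked, one reversed pair suggests a swap, and flat or erratic responses point to the palmitate-BSA preparation.

If responses agree but remain weak, run ranked gene set analysis and add two to four differentiations, since deeper sequencing will add little. Use one palmitate-BSA batch, record purity, and sort and extract each pair together. If composition varies even within pairs, single-cell RNA-seq is the better purchase.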